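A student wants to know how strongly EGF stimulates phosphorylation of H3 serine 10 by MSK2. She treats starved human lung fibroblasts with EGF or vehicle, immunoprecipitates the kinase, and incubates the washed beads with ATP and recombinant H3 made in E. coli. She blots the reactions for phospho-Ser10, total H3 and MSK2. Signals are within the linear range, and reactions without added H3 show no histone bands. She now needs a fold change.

A hasty result would mistake unequal kinase recovery or loading for altered activity. To derive the correction, write the background-subtracted signal as

S = aU + bM,

where U is H3 carrying only S10ph, M is H3 carrying K9me2S10ph, and a and b are detection efficiencies.

For many conventional antibodies, b is nearly zero. That matters for histones extracted from starved fibroblasts, where EGF's detectable effect is on M. Such samples need a peptide-validated dual-mark antibody beside the conventional one. Laboratories report mixed findings, so anyone blotting cellular histones should check both.

Here, however, the substrate was made in E. coli and lacks lysine-9 methylation, and the reaction supplies no methyl donor. Thus M = 0 and S = aU, so her ordinary antibody is appropriate.

Provided that reactions began with equal substrate and product was still accumulating linearly, she can proceed as usual:

1. Confirm even loading with total H3.
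2. Calculate R = S/MSK2 signal for each reaction.
3. Calculate fold change = R/mean vehicle R.

The constant a cancels, leaving relative kinase activity.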